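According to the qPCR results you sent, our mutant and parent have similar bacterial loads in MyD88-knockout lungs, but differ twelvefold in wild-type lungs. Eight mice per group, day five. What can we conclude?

Assuming the mutant is the lower one, your figures show a defect in wild-type lungs and none detected in the knockouts at this dose. That fits a gene that helps the bacterium resist or avoid MyD88-driven defences, but doesn't yet exclude a general growth or colonization defect. I don't have the underlying results here, so check three things before claiming MyD88 dependence.

- Test the interaction. Run a two-way ANOVA on log loads and report the strain-by-host effect with its confidence interval. Eight per group is reasonable, but significance in one host and not the other isn't sufficient.
- Look for a ceiling. A permissive host may let a weak mutant catch up by day five, hiding a difference. Repeat in both hosts at the original dose and at least tenfold lower, adding a day-two harvest. If a gap opens in the knockouts, at least part of the defect is independent of MyD88.
- Confirm what the qPCR measured. It also detects dead bacteria, so plate lung homogenates next time. Check that values lie within the standard curve and that the mutation doesn't affect the target.

If those hold, with the strains still matching in knockouts near the lowest reliably infectious dose, you can write that the mutant's attenuation at day five is MyD88-dependent. You can't yet name a pathway or cell type, because MyD88 serves both Toll-like and IL-1 family receptors.

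For the repeat, add a complemented strain and plate a few lungs just after infection to confirm equal delivery. Neutrophil depletion in wild-type mice would then be my first mechanistic test.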